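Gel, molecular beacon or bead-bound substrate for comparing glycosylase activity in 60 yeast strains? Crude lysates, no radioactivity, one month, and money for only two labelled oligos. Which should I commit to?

Commit to the gel. Crude yeast lysates are rich in nucleases, and only the gel distinguishes a correctly sized product from degradation. Sixty strains in biological triplicate is about 15 gels with controls, which fits your month.

Buy a 30 to 40 base oligo with a 5′ fluorescent label and a central lesion, plus its labelled undamaged twin. The complement can be unlabelled. Check that your imager reads the dye, and order now because modified oligos can be slow.

1. While waiting, grow three independent cultures per strain and harvest about 10 OD units at mid-log phase. Bead beat cold in 25 mM HEPES pH 7.5, 150 mM KCl, 1 mM EDTA, 1 mM DTT, 10% glycerol and protease inhibitors. Clarify, measure protein and freeze aliquots.
2. In week two, anneal with a 1.5-fold excess of complement. Titrate 1 to 20 µg of wild-type lysate against 25 nM duplex in 20 µl, with 5 mM EDTA to suppress nucleases, for 10 to 60 minutes at 30°C. Aim for about 20% cleavage.
3. Cleave abasic sites with 0.1 M NaOH at 90°C for five minutes, add formamide and run on 15 to 20% urea polyacrylamide. For alkali-sensitive lesions, use an AP endonuclease instead. Load with orange G, since the usual blue dyes can interfere with imaging.
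4. In week three, screen in random order and calculate product as a fraction of total lane signal. Put a no-lysate control and the same reference lysate on every gel. Establish specificity with purified enzyme and, ideally, a deletion strain.
5. Use week four to confirm outliers with time courses and the undamaged oligo.

A beacon would be better for hundreds of strains or detailed kinetics, but dual labelling costs more and nucleases also generate signal. Beads are the fallback if you have a plate reader but no fluorescence imager, provided you run the undamaged control for every lysate.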